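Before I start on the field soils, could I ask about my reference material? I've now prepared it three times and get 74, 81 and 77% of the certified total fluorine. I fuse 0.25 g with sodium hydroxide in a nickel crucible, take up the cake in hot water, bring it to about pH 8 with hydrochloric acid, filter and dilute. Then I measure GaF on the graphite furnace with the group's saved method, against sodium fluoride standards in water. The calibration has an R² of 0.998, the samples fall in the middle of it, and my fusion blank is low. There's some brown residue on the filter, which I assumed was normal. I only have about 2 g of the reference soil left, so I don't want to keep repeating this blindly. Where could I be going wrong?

The likeliest problem is chloride suppressing the GaF signal. Neutralizing the hydroxide with hydrochloric acid makes a lot of salt, and chloride competes for gallium. Standards in water can't reveal that, however good the R².

You can test this without using more soil. Spike an existing solution with enough fluoride to roughly double its signal, and also run it diluted twofold and fivefold. Spike recovery near 75%, or corrected results that rise with dilution, confirms suppression. Use standard addition or standards made in fusion blank, which may rescue all three preparations. In future, neutralize with nitric acid and still match the standards. A fluoride electrode with TISAB makes a good cross-check.

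Check the saved vaporization temperature too. Around 1300 °C is usually enough, and nearer 1600 °C any dissolved soil calcium can lower the signal, probably by forming CaF. Standards in fusion blank won't correct that. If yours is set high, rerun the standards and an existing solution near 1300 °C and see whether recovery improves.

If the spike recovers fully, suspect the filtration. Brown residue is normal and mostly iron hydroxide, but aluminum also precipitates near pH 8 and can take fluoride with it. Stop at pH 8.5 to 9, adding acid slowly, and wash the residue well. If you kept the filters, leach them in warm dilute sodium hydroxide and look for the missing fluoride there.

Only then would I suspect incomplete fusion. Try finely ground soil with about 3 g of hydroxide at 600 °C for 30 minutes. Practice on a field soil, and save the reference for the final confirmation.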